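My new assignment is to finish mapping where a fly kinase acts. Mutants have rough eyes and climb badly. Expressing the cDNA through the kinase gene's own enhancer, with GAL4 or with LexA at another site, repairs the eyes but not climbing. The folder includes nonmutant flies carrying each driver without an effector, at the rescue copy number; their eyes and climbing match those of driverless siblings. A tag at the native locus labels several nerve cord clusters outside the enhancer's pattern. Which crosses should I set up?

The natural first move is to rescue in the clusters that the enhancer misses. That would mislead me if the enhancer fragment itself spoiled climbing, which could mask rescue in both constructs. But then I'd expect poor climbing from the drivers alone, and those flies climb normally at the relevant copy number.

I'll go ahead and express the cDNA in mutants with a pan-neuronal driver and with drivers for the tagged clusters, including the usual parental controls. Knockdown will follow wherever climbing recovers. If nothing rescues, I'll look at timing, dose, isoform and background.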